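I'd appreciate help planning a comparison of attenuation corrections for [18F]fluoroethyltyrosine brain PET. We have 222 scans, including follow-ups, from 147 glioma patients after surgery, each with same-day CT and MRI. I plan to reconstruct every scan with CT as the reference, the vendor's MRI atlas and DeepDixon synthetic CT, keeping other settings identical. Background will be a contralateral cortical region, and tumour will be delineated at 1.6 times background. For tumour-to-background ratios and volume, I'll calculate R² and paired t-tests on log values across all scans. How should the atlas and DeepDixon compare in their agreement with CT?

The difference will come mainly from the skull. An atlas fits template bone to each head, so it handles individual thickness and surgical changes poorly. DeepDixon infers bone from the patient's own images and should follow CT more closely. Dividing by contralateral cortex cancels much of the shared bias in either method, leaving local errors that matter most for superficial tumours and threshold-based volumes.

Your follow-up scans are not independent, but there are only about 1.5 scans per patient. Even with strong within-patient correlation, standard errors would be understated by roughly 10–30%. That could tip a borderline p-value, which patient-level clustering would handle, but it does not systematically raise R² or favour either method, since both use the same scans.

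Expect both methods to agree well with CT for tumour-to-background ratios, with high R² and typical differences of roughly a few percent or less. Volumes will scatter more. DeepDixon should be the closer of the two, with less bias and fewer outliers, most visibly for tumours near the skull.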